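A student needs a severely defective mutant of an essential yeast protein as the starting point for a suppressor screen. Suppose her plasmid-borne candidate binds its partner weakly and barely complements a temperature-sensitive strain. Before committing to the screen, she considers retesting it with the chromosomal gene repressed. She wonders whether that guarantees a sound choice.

**What could go wrong without retesting?**

She could pick a largely functional mutant. Weak binders can be underrated, perhaps because inactivated protein competes for the partner. Conversely, resident copies of self-assembling proteins can hide defects.

**Does repression guarantee a sound choice?**

No. Protein may linger, or her mutant may be heat-sensitive. The weak-binder evidence, from eRF3, is slim, and labs' findings conflict, so she must check.

**How should she decide?**

She should confirm depletion by blot, plate at restrictive and normal temperatures, and proceed if growth remains poor at both.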